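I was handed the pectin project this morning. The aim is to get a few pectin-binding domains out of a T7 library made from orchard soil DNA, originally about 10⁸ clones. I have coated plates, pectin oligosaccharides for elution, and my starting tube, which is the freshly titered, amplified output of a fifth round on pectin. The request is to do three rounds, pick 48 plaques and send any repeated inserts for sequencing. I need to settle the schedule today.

Will three rounds get me something I can see in 48 plaques? That would be doubtful with an unselected library. Sugar-binding phages may gain only 10- to 15-fold each time, and a clone that began at one in 10⁸ would still be far too scarce to pick.

My tube has already been through five rounds on the same ligand, though, so mine will be rounds six, seven and eight. At those rates, such a clone should reach about 10% by round six or seven. At 10%, my chance of picking it at least once is 1−0.9^48, which is over 99%. The rates are only rough guides, but I have no reason to lengthen the job.

I'll book the three rounds as requested. Each time I'll bind, wash, elute, titer a little, amplify the rest and save some lysate. Then I'll run PCR on the plaques and sequence the sizes that repeat. I may end up with just a handful of different domains, which suits the aim, and I'll check them as purified proteins before calling them binders.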